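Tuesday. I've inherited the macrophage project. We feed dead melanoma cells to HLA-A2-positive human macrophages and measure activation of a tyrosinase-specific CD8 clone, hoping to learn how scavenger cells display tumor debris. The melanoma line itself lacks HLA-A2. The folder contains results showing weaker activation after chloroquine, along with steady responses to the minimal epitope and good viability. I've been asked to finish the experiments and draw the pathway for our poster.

I must stain the macrophages for surface HLA-A2 under each exact drug and activation condition. For every donor, I'll take drug fluorescence over vehicle fluorescence, both minus background.

My reason is that 25 µM chloroquine can reduce HLA-A2 on monocyte-derived dendritic cells within three hours while epitope controls stay flat, probably through T cell saturation. Support for that is modest, and macrophages might differ. I'll also dilute the epitope until it matches the debris response and retest the drug. Should HLA-A2 drop, the poster will say that chloroquine sensitivity could reflect processing or MHC-I availability.

My pathway arrows have to come from drugs that leave HLA-A2 and viability intact. I'll try epoxomicin at 0.25 µM, MG132 at 10 µM and cathepsin S inhibitor at 5 µM. A cytosolic arrow requires both proteasome drugs to inhibit, backed by TAP blockade.

I might need two diagrams, since TLR4 stimulation can bring in proteasome dependence. I don't know whether debris behaves that way, so I'll feed it with and without simultaneous LPS at 100 ng/ml.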